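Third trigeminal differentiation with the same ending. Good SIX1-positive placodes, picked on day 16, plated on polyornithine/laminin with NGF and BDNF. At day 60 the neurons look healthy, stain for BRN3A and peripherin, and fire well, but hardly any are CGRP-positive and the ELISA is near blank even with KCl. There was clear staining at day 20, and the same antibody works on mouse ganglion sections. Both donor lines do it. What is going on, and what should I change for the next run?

My best bet is the picking. The flat cells around trigeminal placodes seem to supply a signal, still unidentified, that maintains peptidergic fate. Without them, early CGRP fades and the neurons become healthy non-peptidergic nociceptors. BRN3A, peripherin and firing don't establish subtype, and with both staining and release low in two donors, I'd suspect the protocol well before the assay.

Next run, lift the whole culture around day 15 with Accutase, dissociate gently and seed 200,000 total cells/cm² on Matrigel. Use N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin, and avoid sorting or antimitotics. This may not hold for every line, so keep a picked arm in the same conditions. Sample at days 20, 30 and 45 to catch any decline, and test release from day 55, matching forskolin across wells because it stimulates release itself.

Meanwhile, stain your day 60 cells for RUNX1, RET and TrkA. Persistent RUNX1 and RET without CGRP would support the fate switch. Other possibilities are inadequate NGF or target-derived cues, the wrong lineage or, less likely, peptide loss. Run qPCR for the CGRP-specific CALCA transcript, TAC1 and NTRK1, 2 and 3 on early and late material, and the ELISA on an acid extract, with a peptide spike to check recovery. Retained TrkA with falling CALCA suggests missing signals, little TrkA at either age suggests the wrong lineage, and plenty of transcript points to peptide handling. Also check the day 20 signal with a no-primary control and confirm that it lies in neurons.

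If CGRP still fades, try fresh NGF at 50 to 100 ng/mL, withdrawing BDNF after the first week, with and without 10 to 20 ng/mL activin A. Activin induces CGRP in rodent sensory neurons, though it is less established in human cultures. Try it on any surviving day 60 wells for a week too.

After that, I'd run a neural crest nociceptor differentiation and switch if it makes more CGRP. If trigeminal identity is essential, primary rodent trigeminal cultures are the dependable fallback for release experiments.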